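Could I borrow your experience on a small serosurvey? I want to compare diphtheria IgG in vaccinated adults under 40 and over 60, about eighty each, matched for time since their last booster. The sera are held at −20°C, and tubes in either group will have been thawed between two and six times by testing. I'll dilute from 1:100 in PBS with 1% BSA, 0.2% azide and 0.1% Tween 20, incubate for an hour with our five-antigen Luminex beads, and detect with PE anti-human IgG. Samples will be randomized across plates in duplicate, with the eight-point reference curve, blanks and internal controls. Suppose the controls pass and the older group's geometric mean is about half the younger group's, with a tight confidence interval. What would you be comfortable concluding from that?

An anti-diphtheria IgG molecule in these tubes is crowded with concentrated salts during each freeze and released again at each thaw. That can damage fragile proteins, but IgG is robust and is cushioned by abundant serum protein. To create a twofold gap, it would have to lose about 16% of its activity per cycle even if every older sample had six thaws and every younger sample only two. Actual losses over so few cycles are generally slight, and both groups span the same range.

The antibody next enters a mild buffer in which BSA and Tween limit sticking to plastic. Azide leaves its binding intact and, although it inhibits peroxidase detection, does not compromise PE fluorescence. The molecule therefore reaches the beads in working order.

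During the hour of binding and the washes, a weakly binding antibody is more likely to be lost than a strong one. An age difference in avidity could contribute a little, but it would have to be large to halve the signal, and nothing here suggests that in vaccinated adults matched for booster interval.

It is reasonable to conclude that the older adults sampled have about half the circulating diphtheria-specific IgG of the younger adults at a comparable time since boosting. The survey does not distinguish a smaller booster response from faster waning or different lifetime vaccination histories. Nor does half the concentration mean half the protection, which is better described by the proportions reaching the conventional 0.01 and 0.1 IU/mL thresholds.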